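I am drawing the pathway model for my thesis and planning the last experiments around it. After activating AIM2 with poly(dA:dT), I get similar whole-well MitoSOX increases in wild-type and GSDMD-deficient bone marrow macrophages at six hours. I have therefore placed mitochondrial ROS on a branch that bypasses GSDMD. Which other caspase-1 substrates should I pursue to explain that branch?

Equal fluorescence is usually read as independence, but that assumes equal numbers of cells remain. AIM2 activation bursts wild-type macrophages, and half as many cells glowing twice as brightly would match your knockouts. Test the branch before pursuing substrates.

Repeat the experiment, including unstimulated controls, with and without 5 mM glycine, present from an hour before transfection through staining, washing and reading. Because glycine blocks rupture without closing GSDMD pores, any ROS they drive can still register.

First confirm that it brings wild-type LDH release near the knockout's, using 100 × (sample − unstimulated)/(fully lysed − unstimulated) on supernatants taken before staining. Reduce the time or DNA dose if a gap remains. Support for this approach is thin, and knockouts can undergo apoptosis after AIM2 activation, which glycine will not prevent, so compare cell counts too.

Express blank-corrected MitoSOX relative to each matching unstimulated control and test the genotype-by-glycine interaction across independent repeats. If protected wild type reads higher, draw an arrow from GSDMD to ROS, marked as possibly indirect. Continued equality with matched lysis would justify exploring your branch.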